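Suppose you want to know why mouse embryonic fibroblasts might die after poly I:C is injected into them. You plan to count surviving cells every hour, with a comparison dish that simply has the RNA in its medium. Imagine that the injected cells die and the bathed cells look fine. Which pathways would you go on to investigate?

You may want to cross off TRIF, which relays endosomal RNA sensing. But HeLa cells also tolerate bathing, and they need TRIF plus PKR for full, swift death after injection. PKR makes the TRIF signal fatal, at least partly by lowering cFLIP, a brake on caspase 8.

Whether fibroblasts share this needs checking, so begin with the HeLa approach. Switch PKR on artificially, supply external poly I:C, and compare each with the combination. Then time death after injection in both single knockouts and the double. Judge TRIF while PKR is active.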